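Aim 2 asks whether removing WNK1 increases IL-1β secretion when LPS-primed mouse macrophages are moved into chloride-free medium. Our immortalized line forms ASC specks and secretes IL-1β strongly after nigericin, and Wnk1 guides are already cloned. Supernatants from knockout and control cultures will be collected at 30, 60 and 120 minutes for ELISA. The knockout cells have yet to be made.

The nigericin response shows an intact NLRP3 inflammasome, which this aim requires but which probably kills Wnk1 nulls during cloning. We will therefore delete the gene without cloning. Macrophages from homozygous floxed Wnk1 mice carrying CreERT2 will be immortalized, expanded and only then given 4-hydroxytamoxifen for 48 hours, with the dose set by immunoblot. Priming and medium exchange will follow promptly, alongside identically treated Cre-negative controls. Because the proposed loss through pyroptosis rests on indirect evidence, we will check viability and residual WNK1 on each assay day.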